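When you clone RT-PCR products to determine a coding sequence, the forward primer can decide which sequence wins, even in an inbred line. At PEP1 in the Arabis alpina accession Dor, changing the 5′ UTR primer reverses the majority clone. One primer yields mostly a variant that makes up only about a quarter of the gene's transcripts in vegetative apices and a few percent in leaves. Taking that primer's majority clone would mean reporting a minor form and discarding the main one.

Dor has two forms because two tandem copies of exon 1, several kilobases apart, splice onto shared downstream exons. Why the primers favour different forms is less certain. An insertion in one 5′ UTR may hinder amplification, or most transcripts from that copy may lack one primer's binding site. Either way, sequencing more clones from the same reaction cannot correct the skew.

Expect this bias at PEP1 in Dor. It is not established for other accessions or genes, but checking is cheap, so check by default when the locus is unsequenced in your material. One primer pair is enough when genomic sequence, including the upstream region, shows a homozygous gene with a single first exon, or when you only need to read a shared, single-copy exon in a homozygous line.

For the check, keep the cDNA and reverse primer the same and add a separate reaction with another forward primer. First try one just upstream of the start codon, where both transcripts are likely to contain the site. Compare direct Sanger traces of the two products, reading backwards from a shared exon so that the first codons are covered. If they are clean and agree, accept the sequence provisionally, since a rare or divergent form could escape both.

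If bases differ or peaks are mixed, clone both products and tally them separately. Splice variants can also mix the peaks. Keep rare clones, especially those with a distinctive UTR. Detecting a form that makes up 10% of a product with 95% probability takes 29 clones. One way to assign each form to its source is to sequence the genomic locus, including about 10 kb upstream. To estimate their shares, one option is 5′ RACE from a shared exon, which needs no gene-specific forward primer. Keep tissues separate for this.

Before choosing a sequence from an uncharacterised locus, amplify with two different forward primers and trace any disagreement to the genomic copies.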